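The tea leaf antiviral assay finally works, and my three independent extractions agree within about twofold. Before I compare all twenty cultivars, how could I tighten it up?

Twofold agreement between independent extractions is good for a cell-based antiviral assay, so go ahead.

The main gain now is consistent sampling. Pick the same leaf position on the same day, and steam or freeze-dry promptly to limit catechin oxidation. Keep the extraction conditions fixed and dilute into medium just before use.

Use one virus stock, one serum lot and a narrow passage range. Put a single-use aliquot of pooled tea extract on every plate and express potency relative to it.

Test three independent extracts per cultivar, ideally from separate bushes, randomised across plates and days, and analyse log EC50 values. Treat differences of around twofold as unresolved, and retest the best and worst few side by side.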